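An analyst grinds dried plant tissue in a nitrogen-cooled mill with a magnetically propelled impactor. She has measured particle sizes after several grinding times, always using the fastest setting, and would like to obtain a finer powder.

Question 1: Do her data establish the mill's limit?

Answer: They do not. Size can trace a U shape against rate, so a middle setting might roughly halve it.

Question 2: Why not simply keep grinding?

Answer: Above the best rate, size can stall, and additional impacts fail to recover the lost fineness.

Question 3: What should she do next?

Answer: She should size equal loads milled for equal times at 8, 10, 12 and 15 per second, then optimize duration at the winner. Evidence across materials is sparse, so she should confirm with fresh loads.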